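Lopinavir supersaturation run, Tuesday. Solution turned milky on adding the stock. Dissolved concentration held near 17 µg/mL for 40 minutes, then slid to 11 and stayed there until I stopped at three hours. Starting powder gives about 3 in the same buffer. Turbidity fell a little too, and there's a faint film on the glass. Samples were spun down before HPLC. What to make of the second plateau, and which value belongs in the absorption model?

My best reading is that 17 µg/mL is the amorphous solubility and 11 belongs to a more ordered solid that formed during the run. The milkiness fits drug-rich droplets, which would hold the concentration at 17 until used up. A steady level well above 3 then suggests a metastable crystal form, possibly a hydrate, though I haven't shown that yet.

Two alternatives are worth checking. Fine droplets may have survived the early spins and pelleted only after coarsening, making 11 the true amorphous value. Or the usual crystals formed and their growth stalled, which is likelier if polymer or surfactant was present. Simple loss to the glass wouldn't explain it, since remaining droplets would replenish the solution.

I'll repeat at the same temperature with stock solvent under 2%, sampling at 15 and 120 minutes and comparing my usual spin with ultracentrifugation. Supernatants get diluted straight into methanol. If the early value falls to 11, it was carryover and I need the harder spin throughout. The scattering onset during slow stock addition will give an independent check.

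I'll also examine both pellets and the film separately while wet, using polarised light and then Raman or XRPD against the starting powder, since drying could destroy a hydrate. A new pattern, plus about 11 on resuspending that solid in fresh buffer, would confirm a separate form. The original pattern would mean stalled growth. Another crystal form can share an amorphous Raman band and keep the droplets' round shape, so I'll call a sample amorphous only if its whole spectrum matches melt-quenched drug and polarised light or XRPD shows no order. If the late solid is still amorphous and the spins agree, ageing of the precipitate becomes the best explanation. Seeded and unseeded portions left for 24 hours will show whether it eventually reaches 3.

For the model, I'll provisionally use 17 as the ceiling on free drug from an amorphous formulation, decaying towards 11 after about 40 minutes, and keep 3 for dosing the crystalline powder. If it accepts only one value, 11 is the cautious choice, with sensitivity runs at 3 and 17. The timing needs repeating in FaSSIF before I rely on it.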